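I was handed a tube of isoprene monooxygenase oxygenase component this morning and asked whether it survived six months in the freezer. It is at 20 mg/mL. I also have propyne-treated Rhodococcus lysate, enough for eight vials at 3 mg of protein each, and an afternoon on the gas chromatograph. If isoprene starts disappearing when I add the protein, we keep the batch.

My instinct is to add 50 µL, but that is 1 mg, a third of the lysate protein mass. Even a quarter can fail. Extra oxygenase probably ties up the scarce coupling protein, leaving fewer complete complexes, so I could discard a healthy batch.

I will start from 0.1 × 3 mg = 0.3 mg, or 15 µL. That ratio is only a rough guide, so I will also run 0, 0.075, 0.15 and 0.6 mg with the lysate fixed. If nothing beats the zero vial, I will go lower before blaming the freezer.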